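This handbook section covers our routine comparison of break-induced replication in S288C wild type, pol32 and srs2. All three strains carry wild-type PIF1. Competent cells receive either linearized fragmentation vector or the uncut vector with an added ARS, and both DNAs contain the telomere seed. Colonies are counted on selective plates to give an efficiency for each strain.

Linear-vector colonies require uptake and repair, whereas circle colonies require uptake and plasmid maintenance. A seed-bearing circle can fail in pif1-m2, but these strains have normal Pif1 and accept it, so use the usual control.

1. Transform portions of one preparation with 100 ng of each DNA, so that competence is shared.
2. Correct counts for the fraction plated, because dilutions may differ.
3. Divide linear by circular counts to cancel competence.
4. Compare with wild type over at least three independent experiments, because transformations vary.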